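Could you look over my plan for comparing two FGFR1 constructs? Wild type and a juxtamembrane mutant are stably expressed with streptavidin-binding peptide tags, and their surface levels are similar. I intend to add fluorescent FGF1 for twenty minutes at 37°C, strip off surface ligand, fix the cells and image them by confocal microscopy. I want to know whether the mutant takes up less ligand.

Go ahead with FGF1. Its tendency to stick to streptavidin-agarose matters when tagged receptors are captured on that resin for a binding assay, where FGF2 is the better first choice. You are imaging ligand inside cells, so that source of background is absent.

Include parental cells and a sample kept at 4°C to check your stripping step. Acquire all images with identical settings, measure internal fluorescence per cell, and subtract the parental signal. Then compare mutant with wild type across independent experiments.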